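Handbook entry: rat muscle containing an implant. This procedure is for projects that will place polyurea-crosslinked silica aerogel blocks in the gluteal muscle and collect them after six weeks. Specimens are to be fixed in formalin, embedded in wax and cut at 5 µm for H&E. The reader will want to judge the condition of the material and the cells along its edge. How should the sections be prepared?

An implant can be present in the block and absent from the finished slide. This aerogel grips poly-L-lysine, silane and Superfrost surfaces poorly and is readily shed early in staining.

1. Use glass coated with egg albumin, because it holds the material through staining and coverslipping.
2. Begin with one block whose face shows aerogel, so that you know there is material to retain. It is hard, and an even section may take several tries.
3. Alternate several sections between albumin and routine slides, then dry and stain them together to keep handling equal.
4. Inspect before dewaxing, because absence at this stage points to cutting or transfer.
5. Inspect after coverslipping to select the slide. Retention only on albumin calls for albumin, and retention on both permits routine slides. Loss from both means albumin alone is not enough, so hold the batch.
6. Do not score an empty space as degradation, since preparation can create one. Recut onto albumin or, failing that, mark the implant area and any disturbed edge as not assessable.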